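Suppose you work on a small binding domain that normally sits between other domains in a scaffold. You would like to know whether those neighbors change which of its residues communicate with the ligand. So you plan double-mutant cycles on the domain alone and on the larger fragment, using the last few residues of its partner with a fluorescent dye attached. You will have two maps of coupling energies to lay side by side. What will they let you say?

Before you say anything, repeat the same cycles in both constructs with a longer peptide, extended with the partner's natural residues. Yes, that is twice the work. But a coupling belongs to a whole complex, ligand included, and mutating another position in your short peptide won't expose a dependence on length.

PDZ3 of PSD-95 shows how much this can matter. With six dansylated residues of CRIPT, adding the neighboring domains largely reverses the signs of the couplings. With fifteen, couplings generally weaken and the maps draw closer, though some differences remain. Is that the extra residues, or the dye moving away? That is unsettled. And the effect is known for just one domain, ligand, dye and substitution, so in your protein it is something to test.

Pick a substitution you can measure at both lengths. At each length, take the multidomain coupling minus the isolated one, replicate whole cycles, and propagate the errors. With errors around 0.1 kcal/mol per coupling, you want a difference of at least about 0.3. Then credit the neighbors, for those ligands, with the differences that survive both peptides.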